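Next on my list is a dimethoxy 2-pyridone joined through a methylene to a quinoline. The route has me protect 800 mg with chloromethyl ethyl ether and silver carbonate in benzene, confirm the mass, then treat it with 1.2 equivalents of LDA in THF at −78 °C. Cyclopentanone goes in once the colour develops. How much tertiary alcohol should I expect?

The route trusts a site-selectivity rule beyond the reagents that established it, with checks that either product would pass. If a different kind of electrophile prefers the other atom, the error travels forward unseen. Silver sends simple halides to oxygen, but this chloride, perhaps through oxocarbenium character, can go entirely to nitrogen. So I may get no alcohol, and blame the LDA.

The N-protected pyridone can turn the usual wine-purple without adding to a ketone, presumably because its anion is too stable. Merely omitting silver is unlikely to help, as benzene also favours nitrogen.

I'll try dry DMF instead, at 0.3 M, with DIPEA (2 equivalents) and the carcinogenic chloride (3 equivalents), for 3 hours in the hood. Thin precedent suggests about 4:1 O:N. Only the separated isomer with its acetal carbon near 91 ppm, rather than 71–78, will go on to lithiation.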